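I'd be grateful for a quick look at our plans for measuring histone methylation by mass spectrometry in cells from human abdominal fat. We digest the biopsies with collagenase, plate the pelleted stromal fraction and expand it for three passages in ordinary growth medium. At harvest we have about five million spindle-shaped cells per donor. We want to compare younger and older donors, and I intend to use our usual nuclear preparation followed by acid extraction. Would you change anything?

Your usual preparation is appropriate. Nuclear isolation becomes costly with mature, floating adipocytes, which are almost entirely fat and are better homogenized directly in acid. You are harvesting undifferentiated stromal cells. They have no large lipid droplet, their nuclei pellet readily, and they contain plenty of cytoplasmic protein worth removing.

1. Wash the cells in cold PBS.
2. Lyse them in 1 mL of your hypotonic buffer for 30 minutes at 4°C, with protease inhibitors. Confirm under the microscope that nuclei have been released.
3. Collect the nuclei at 10,000 × g for 10 minutes and discard the supernatant.
4. Disperse them fully in 400 µL of 0.2 M sulfuric acid and rotate in the cold for 2 hours.
5. Remove debris at 16,000 × g for 10 minutes.
6. Precipitate the dissolved histones with 25% trichloroacetic acid, wash with cold acetone and air-dry.

Inspect a little of each sample on a Coomassie gel before submission. Harvest at similar confluence and include both age groups in every batch, so that growth state and handling do not confound the comparison.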